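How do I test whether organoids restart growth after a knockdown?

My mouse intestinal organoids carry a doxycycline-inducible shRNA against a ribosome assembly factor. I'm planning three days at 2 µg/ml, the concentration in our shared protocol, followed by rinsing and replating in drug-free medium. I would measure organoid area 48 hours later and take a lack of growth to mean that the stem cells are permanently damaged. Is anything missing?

Run a dose series with rinsed and unrinsed wells before the real experiment. You need the lowest concentration that stops growth completely, together with evidence that the knockdown ends after rinsing. As written, your assay gives the same answer for permanently damaged cells and for cells that are still making shRNA.

Protocol doses can exceed the requirement by a huge margin. One Trypanosoma brucei VSG RNAi line is routinely induced with 1 µg/ml tetracycline, yet arrests maximally with 300 pg/ml doxycycline. Washed after 12 hours at that dose, it regrows. I would borrow the approach and expect to adjust the number, perhaps a long way upward for organoids.

1. Set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, then continue in roughly threefold steps to your 2 µg/ml.
2. After three days, rinse and replate half the wells at each dose into fresh matrix and drug-free medium. Keep the remainder at their original dose.
3. Measure growth in both sets for at least three days, and preferably a week. Select the lowest dose that keeps the unrinsed set fully arrested.
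4. Measure target mRNA over the same period. Even the trypanosomes take about two and a half days to restore theirs, so 48 hours could be too early for a verdict.
5. At washout, seed tenfold dilutions of dissociated cells beside identically handled, uninduced cells. A well can fill up from a small minority of survivors, and this tells you what fraction still forms organoids.
6. Reinduce whatever regrows at your full dose. If it stops again, resistant variants are an unlikely explanation.

You may find that recovery is just as good at 2 µg/ml, which the series will reveal. Take the lowest fully arresting dose forward, and conclude permanent damage only if induction has ended and the organoids still fail to grow.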